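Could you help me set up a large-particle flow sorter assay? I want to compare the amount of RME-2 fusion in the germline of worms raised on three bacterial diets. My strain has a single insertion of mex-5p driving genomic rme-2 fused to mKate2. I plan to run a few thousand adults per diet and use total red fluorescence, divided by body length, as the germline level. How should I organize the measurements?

Begin by finding out how much of that red light belongs to the germline. The sorter adds up fluorescence from the entire animal, and mex-5-driven genomic rme-2 can also give intestinal signal. A difference between diets could therefore come from the gut. Subtracting an untagged average corrects for autofluorescence, but it leaves any real intestinal tag in your total.

First, grow tagged and untagged animals on each diet and match their ages. Take a sample of each to a microscope and image whole worms, keeping settings identical, in red and green.

Next, compare intestinal cells that lie clear of the gonad. Sorter profiles are a poor substitute here, since gut and gonad overlap along much of the body. If brightness and pattern match the controls, treat the gut glow as autofluorescence. A clear excess in red alone means that the tag is there. That tells you its location only, so look for intestinal transgene RNA if you also need its source.

If you find an excess, the first thing to try is a cDNA version with synthetic introns, inserted at the same locus. This is a test as well as a possible fix, since the native introns are only one suspect. Repeat the microscopy on all three diets. Loss of gut signal with an equally bright germline implicates those introns. If the signal stays, investigate the promoter fragment, other retained sequence, the insertion site or protein arriving from the germline. Also cross the new version into the mutant to check that it rescues.

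Once you have a strain whose gut matches the controls, run it on the sorter and subtract the untagged value for the same diet and age. Until then, measure germline levels from images, using regions of the gonad that don't overlap the intestine.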